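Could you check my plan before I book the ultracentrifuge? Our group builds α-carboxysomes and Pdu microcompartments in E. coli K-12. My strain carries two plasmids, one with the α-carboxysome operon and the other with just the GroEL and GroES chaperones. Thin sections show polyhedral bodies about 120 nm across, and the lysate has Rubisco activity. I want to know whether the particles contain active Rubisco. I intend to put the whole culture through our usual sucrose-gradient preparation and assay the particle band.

Go ahead with the single carboxysome preparation. Sonicate, clarify, pellet the particles and run the 10–50% sucrose gradient. Locate the shells by immunoblot, expecting them near 40%, then assay Rubisco there and check integrity by electron microscopy.

One preparation can mislead when the same cells make both carboxysomes and Pdu compartments, because each type's procedure can miss the other type. Such cultures need splitting between both procedures. Your second plasmid supplies only chaperones, and K-12 has no pdu operon, so there is no Pdu population to lose.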